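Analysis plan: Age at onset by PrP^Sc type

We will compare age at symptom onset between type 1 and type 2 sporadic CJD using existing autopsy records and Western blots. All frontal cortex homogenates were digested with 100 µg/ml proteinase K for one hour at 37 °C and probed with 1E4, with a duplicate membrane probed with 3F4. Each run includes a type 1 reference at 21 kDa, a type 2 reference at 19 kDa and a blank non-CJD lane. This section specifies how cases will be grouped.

Cases will be grouped directly by the size of the unglycosylated band. That reading would be unsafe for 1E4 blots prepared with only 5–10 µg/ml enzyme, where type 1 and protease-sensitive abnormal PrP can each mimic the 19 kDa band of type 2. Our digests used 100 µg/ml, well beyond the roughly 25 µg/ml above which the characteristic band dominates, and the references read correctly in every run. The existing blots are therefore suitable, and no further digestion is planned.

Two readers, unaware of the clinical details, will compare each sample with the references on its own gel. They will score 21 kDa as type 1, and 19 kDa on both membranes as type 2. Samples with both bands will be listed separately as possible mixtures. Disagreements will be settled by joint review, and unreadable lanes will be counted as missing.

We will summarize age at onset in each group and estimate the difference by linear regression, adjusting for codon 129 genotype and reporting a 95% confidence interval.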